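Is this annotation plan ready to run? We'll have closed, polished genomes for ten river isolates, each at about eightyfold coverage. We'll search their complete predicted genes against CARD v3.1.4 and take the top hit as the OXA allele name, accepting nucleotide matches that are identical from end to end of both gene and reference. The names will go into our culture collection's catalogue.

Taking names from top hits can go wrong when a query is too short to tell overlapping records apart. In that release, OXA-33 and OXA-140 are cut-down duplicates of OXA-4, so short reads from one gene can acquire several names. The cure is to trace those entries to the full allele and confirm it in an assembly.

You already start with assembled, complete genes, and your match must span both sequences. An 831 bp OXA-4 gene cannot satisfy that rule against a 768 or 705 bp entry, and every position separating it from OXA-1 is compared.

Run it as written, and enter the accepted names in your catalogue.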